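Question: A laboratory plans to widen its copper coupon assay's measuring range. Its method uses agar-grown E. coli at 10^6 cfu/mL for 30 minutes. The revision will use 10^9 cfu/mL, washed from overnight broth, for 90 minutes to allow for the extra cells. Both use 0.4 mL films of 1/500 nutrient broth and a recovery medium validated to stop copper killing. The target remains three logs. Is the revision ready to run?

Model answer: Continued killing after recovery is the usual concern, but the validated medium disposes of it.

The weak point is that the treatment has been scaled to the population, although the agent comes from a bulk solid. Such scaling assumes a ration that the cells divide among themselves. A solid that goes on releasing its agent need not behave like a ration.

Copper probably replaces bound ions and kills on contact too, so the extra hour may correct for protection that isn't there. Meanwhile the plan makes a change known to matter, since liquid-grown cells are less susceptible than agar-grown ones. Longer exposure pushes the kill up and broth pushes it down, with no assurance that they cancel. Any shortfall would be blamed on density.

The revision is therefore not ready. On metallic copper, E. coli can suffer roughly the same log reduction from 10^5 to 10^9 cfu/mL, so density should set the survivor count and time should set the kill. The laboratory should retain agar growth and 30 minutes, provisionally expecting 400,000 survivors per coupon.

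Because the evidence is thin and varies between laboratories, it should first run low, middle and high densities together, using at least three independent cultures and equally incubated inert controls. It should regress log reduction on log10 density and see whether the slope's confidence interval excludes a change that matters. If so, it can adopt the denser inoculum and report it as a modification.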